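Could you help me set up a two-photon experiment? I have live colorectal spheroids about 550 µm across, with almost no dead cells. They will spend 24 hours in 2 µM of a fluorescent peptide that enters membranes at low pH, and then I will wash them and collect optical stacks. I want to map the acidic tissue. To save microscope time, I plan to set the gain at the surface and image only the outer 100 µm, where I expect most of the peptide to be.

A shallow stack would show fading signal and lead you to put the acid at the surface, while missing the brightest region entirely. With pH-low insertion peptide (pHLIP) variant 3, a day of acid-dependent retention should outweigh limited penetration. Expect a moderate nonspecific rim, a trough around 50-100 µm deep, and a much brighter core.

1. Confirm that your probe is variant 3. Give parallel spheroids the non-inserting control K-pHLIP at the same dose and duration, ideally with the same dye.
2. Image down to the equator, choosing a gain that leaves the center unsaturated.
3. In that plane, subtract background and average intensity in 20 µm depth bins.
4. Call tissue acidic where the probe climbs beyond the trough and the control does not.

Scattering dims deep optical planes, so check any dark center in 5 µm equatorial cryosections. If it stays dark, vary labeling time and spheroid size to separate poor delivery from weak acidification. The pattern comes from one colorectal line, so locate the boundaries in your own images.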